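Cells react to being prepared, often fast enough that the reaction ends up in the data. I have been reading about two examples.

Ribosome-stalling drugs are used to hold proteins in place for a proximity assay. A strong or prolonged dose can instead lower the signal between a regulatory protein and ribosomes, probably because the cell responds by halting the start of translation.

In chick retina cut for electrode recording, corners tend to launch a wave of depolarisation that suppresses light responses across the piece. Minor injury is the probable trigger. In both cases, getting the specimen ready changes its state.

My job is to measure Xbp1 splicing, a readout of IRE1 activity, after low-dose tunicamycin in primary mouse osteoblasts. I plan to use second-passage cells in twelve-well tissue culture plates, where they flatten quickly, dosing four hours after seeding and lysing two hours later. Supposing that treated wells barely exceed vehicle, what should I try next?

I would be sampling cells that have only just been lifted and put down again, and a disturbance that recent can still be playing out. Replating is my stalling drug or cut corner. Those two suppress a signal, whereas mine is a stress readout and would probably rise. With vehicle wells already high, I might wrongly call the osteoblasts insensitive.

For primary cells this is only a suspicion. In the bone line MC3T3-E1, however, passaging by itself induces substantial splicing, which peaks near six hours and returns to baseline by 24. It follows spreading and persists without trypsin, so I have no equivalent of rounding the corners.

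Before raising the dose, I will collect untreated cells at 3, 6, 9 and 24 hours in three independent experiments, alongside a subconfluent culture undisturbed for 48 hours. Then I will seed at least a day ahead, and dose only once splicing matches that resting level.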